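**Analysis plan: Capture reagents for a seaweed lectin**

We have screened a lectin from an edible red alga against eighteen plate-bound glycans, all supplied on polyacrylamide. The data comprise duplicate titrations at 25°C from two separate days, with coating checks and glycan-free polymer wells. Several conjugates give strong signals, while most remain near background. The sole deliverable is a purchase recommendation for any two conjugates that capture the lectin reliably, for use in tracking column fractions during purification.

**Rationale.** A screen on one carrier becomes a problem when its blanks are used to say what a protein does not recognize. A glycan that fails on polyacrylamide may bind on albumin, even when coating has been verified. Claims of non-binding therefore need both carriers, an additional run at 4°C and a check on natural material.

This project needs only two working reagents. An overlooked ligand would not make either of them less useful, so we will proceed with the existing polyacrylamide screen at 25°C.

**Steps**

1. We will check the coating and background controls, and repeat any plate on which they failed.
2. At each lectin concentration, we will calculate corrected signal as the mean conjugate signal minus the mean glycan-free polymer signal.
3. We will plot each day's titrations separately and shortlist conjugates whose corrected signal rises with concentration on both days.
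4. We will confirm shortlisted hits by preincubating the lectin with the corresponding soluble conjugate, starting near 400 µg/ml. A conjugate that gave no binding will serve as the control at the same concentration. A hit passes if its own conjugate reduces binding and the control does not. This is the deciding check, since nonspecific sticking would make fraction tracking unreliable.
5. From those that pass, we will choose the two with the clearest reproducible signal at low lectin concentrations.
6. We will record the full structure, spacer, loading and lot of each chosen product, so that later orders match what was validated.

**Reporting.** The recommendation will state that the two products bind the lectin specifically as polyacrylamide conjugates at 25°C. The remaining products will be listed as not selected, with no claim about whether the lectin can recognize their glycans. Routine fraction testing can then use either chosen conjugate alone.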